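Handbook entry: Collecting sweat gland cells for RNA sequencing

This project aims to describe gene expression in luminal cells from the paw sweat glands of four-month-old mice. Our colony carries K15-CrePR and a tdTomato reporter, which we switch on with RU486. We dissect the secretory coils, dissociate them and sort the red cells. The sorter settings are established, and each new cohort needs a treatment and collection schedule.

1. Give a piloted pup dose of RU486 daily on postnatal days 5–9. K15 appears to lose selectivity with age, so even brief adult dosing would put myoepithelial cells in the sort.
2. On day 22, stain some littermates' paws for K8 and smooth muscle actin, because labs report mixed results with this window. Continue only if almost no red coil cells are myoepithelial and luminal labeling clearly exceeds vehicle controls.
3. Sort at four months without redosing, since the label is permanent. Check age-matched vehicle controls for leak.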